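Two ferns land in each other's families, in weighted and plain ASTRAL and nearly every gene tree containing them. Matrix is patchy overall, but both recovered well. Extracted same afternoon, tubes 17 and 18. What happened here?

Almost certainly the two samples were swapped. A reciprocal exchange between adjacent tubes, repeated across genes, isn't what missing data or lineage sorting produces.

1. Check the sample sheet, index assignments and file renaming, since the swap may have happened after extraction.
2. Pull rbcL from each read set and BLAST it. A swap gives each the other's identity, whereas contamination usually gives mixed reads.
3. Check both vouchers to confirm the original identifications.
4. Sanger sequence rbcL from tubes 17 and 18. Reversed identities put the error at or before extraction, while correct ones put it later.

If each cleanly matches the other's expected species, relabel them, record the correction, and rerun the trees. If either is mixed or ambiguous, re-extract from the vouchers. Check where 16 and 19 landed, too.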